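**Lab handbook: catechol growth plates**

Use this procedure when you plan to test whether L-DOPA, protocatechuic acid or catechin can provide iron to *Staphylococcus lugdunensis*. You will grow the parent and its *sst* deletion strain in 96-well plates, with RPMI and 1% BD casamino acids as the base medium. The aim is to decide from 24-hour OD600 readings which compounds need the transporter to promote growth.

Growth on these plates draws on both the test compound and the medium itself. Without serum, the parent obtains iron through Sst with no ligand added, while the mutant often starves. Suppress this background before screening.

1. Use one lot of casamino acids, because the background may vary between lots.
2. Wash both strains and match their starting densities, to limit carryover and unequal inocula.
3. Prepare a series of heat-inactivated horse serum concentrations around 0.05%. Serum withholds iron, making the parent depend on added catechol.
4. At each concentration, test both strains with no ligand, excess FeCl₃, and 50 µM norepinephrine. These reveal background growth, general fitness and Sst function, respectively.
5. Choose a concentration at which neither grows without ligand, both grow with iron, and only the parent responds to norepinephrine. Background growth would otherwise conceal useful compounds.
6. Screen in replicate and calculate OD with compound minus OD without for each strain, so that existing differences earn no credit.
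7. Record a compound as an Sst-dependent iron source when it raises only the parent's OD.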